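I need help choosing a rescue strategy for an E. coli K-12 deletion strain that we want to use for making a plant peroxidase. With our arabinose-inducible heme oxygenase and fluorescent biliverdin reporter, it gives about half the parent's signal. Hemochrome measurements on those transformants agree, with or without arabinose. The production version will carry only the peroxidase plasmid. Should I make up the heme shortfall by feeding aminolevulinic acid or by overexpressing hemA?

Hold off on both, because your production strain may have no shortfall. You have measured only cells carrying a heme-consuming reporter. Even without arabinose, leaked oxygenase may shift heme unequally in the two backgrounds, and the deletion alone could leave heme unchanged or raise it.

Set up both strains with empty vector, alongside induced and uninduced reporter cultures, keeping medium, heme supply and sampling time identical. Determine heme per biomass chemically and compute R = mutant / parent for each pair. Assay the empty-vector pair by both hemochrome and porphyrin fluorescence, subtracting an unheated fluorescence blank.

Let that pair decide. If its R is clearly below one, test your rescue options in the production strain. If R is around one or higher, the deletion gives you no deficit to repair, although peroxidase expression may create its own demand. If the assays conflict, the question remains open.

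To test the reporter's influence, put a confidence interval on log(R reporter) − log(R empty vector) using biological replicates, and see whether it excludes zero. An oxygenase blot can reveal leakage. No correction factor exists for your current numbers.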